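Differences that open early can close again while an experiment runs, so that a final measurement understates them.

Moist feeds for insect larvae heat up on separate schedules, probably through microbial activity and larval growth. Two diets can be far apart in temperature midway and alike at harvest, hiding an episode of overheating.

Bacterial communities in fish-tank water change under low antibiotic doses, yet can look ordinary soon after dosing ends, possibly because exchanging the water removes both drugs and suspended bacteria.

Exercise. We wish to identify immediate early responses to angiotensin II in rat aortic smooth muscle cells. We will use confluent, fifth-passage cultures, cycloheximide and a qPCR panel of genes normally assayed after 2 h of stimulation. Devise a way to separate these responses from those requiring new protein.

Solution. The customary endpoint leaves room for unseen convergence. Cultures with and without cycloheximide are our two feeds or tanks, and if their RNA levels converge we will overcount immediate early genes. This happens in endothelin-stimulated cardiomyocytes, probably through stress signalling and lost feedback, with inhibition of 20–80% at 1 h gone by 2 h. In smooth muscle it remains a suspicion.

Late resistance therefore cannot settle the class, even with a negligible drug-only effect. Determine onset from 0.5, 1, 2 and 4 h samples. Compare time-matched untreated, stimulated, drug-only and combined cultures at onset and later. Immediate early transcripts should stay below 20% inhibition, while an early loss of 20–80% indicates probable second phase.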